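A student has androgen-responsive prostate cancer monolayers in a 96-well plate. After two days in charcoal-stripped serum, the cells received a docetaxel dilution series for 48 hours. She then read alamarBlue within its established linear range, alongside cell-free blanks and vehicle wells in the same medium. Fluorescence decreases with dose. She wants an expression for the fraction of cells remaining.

Most people would divide treated by vehicle fluorescence after subtracting blanks. To see why, write F = B + Nq, where B is background, N is cell number and q is signal per cell. Then (F − B) / (F₀ − B) = (N/N₀)(q/q₀), with zero marking vehicle.

Abiraterone acetate and enzalutamide can raise q in androgen-deprived monolayers, giving extra signal without extra cells. This plate received docetaxel, with which fluorescence and DNA fall together. Thus q/q₀ is roughly one, and she can use the ordinary ratio, N/N₀ ≈ (F − B) / (F₀ − B).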